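A receptor pharmacologist would naturally assume that when two ligands together abolish one signalling response, the ligands are responsible. Yet a response missing from receptor purified in detergent can return in a lipid bilayer, possibly because detergent distorts the receptor's active shapes.

Likewise, users of yeast two-hybrid tests, which report binding in the nucleus, often remove a protein's membrane anchor. Real interactions can disappear with it, perhaps because the anchor region positions the partners. Both conveniences remove support, and the protein seems less capable than it is.

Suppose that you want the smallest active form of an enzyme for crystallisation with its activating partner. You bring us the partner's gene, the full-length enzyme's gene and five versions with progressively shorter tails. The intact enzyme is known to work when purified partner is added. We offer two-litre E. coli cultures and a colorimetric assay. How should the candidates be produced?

Here the support comes from the partner. An enzyme made without it resembles the receptor without its bilayer, and you might discard your best crystallisation candidate as dead. Unlike lipid, however, the partner may not help if supplied after purification.

A tailless enzyme can bind its partner but remain inactive after mixing, while being active after co-expression. The evidence is limited, but the partner probably acts as a chaperone. Success with the intact enzyme does not exclude this.

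We therefore advise co-expressing all six constructs with the partner. Tag the enzyme at its uncut end, capture the complex and gel filter away aggregates. Assay at equal enzyme concentration, adding free partner until the rate levels off, and choose your candidate from those rates.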